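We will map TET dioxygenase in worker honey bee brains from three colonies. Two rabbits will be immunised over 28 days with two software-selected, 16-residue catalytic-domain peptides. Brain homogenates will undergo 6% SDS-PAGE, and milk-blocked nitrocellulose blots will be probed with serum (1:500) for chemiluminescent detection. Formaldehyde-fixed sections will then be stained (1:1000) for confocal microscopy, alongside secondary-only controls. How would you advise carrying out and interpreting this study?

The map depends on whether the staining represents TET, and the planned controls cannot establish that. Secondary-only sections reveal autofluorescence and secondary antibody binding, but they omit the reagent most likely to mislead. Crude serum contains the rabbit's existing antibodies, antibodies against any carrier protein, and anti-peptide antibodies that may recognise similar sequences elsewhere. Any of these could give a convincing pattern that repeats in all three colonies.

The blot helps only partly. A 6% gel suits a protein as large as TET, but proteins below roughly 50 kDa run at or near the dye front, so a clean lane can conceal cross-reactivity. These include histones and many other nuclear proteins, whose staining would appear just where TET is expected. Recognition of a denatured band also does not guarantee specificity in fixed tissue.

Collect pre-immune serum from both rabbits before the first injection, and use it at matching dilutions on blots and sections. Affinity-purify the antibodies against each peptide separately, since agreement between two independent epitopes is much harder to explain by chance. Add a gradient gel to reveal smaller bands, and compare the large bands with predicted isoform sizes. Peptide pre-absorption is useful, although it also removes cross-reactive binding by the same antibodies. The strongest check is loss of both the band and the tissue signal after confirmed RNAi knockdown. If knockdown in the brain proves poor, in situ hybridisation can independently identify the expressing cells.

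For imaging, use workers of matched age or task and include a DNA counterstain, because densely packed Kenyon cells can look enriched simply through having more nuclei per area.

Proceed with the immunisation, but treat the result of the present design as serum immunoreactivity. Call it a TET map once the two purified antibodies agree and knockdown or transcript localisation supports them.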